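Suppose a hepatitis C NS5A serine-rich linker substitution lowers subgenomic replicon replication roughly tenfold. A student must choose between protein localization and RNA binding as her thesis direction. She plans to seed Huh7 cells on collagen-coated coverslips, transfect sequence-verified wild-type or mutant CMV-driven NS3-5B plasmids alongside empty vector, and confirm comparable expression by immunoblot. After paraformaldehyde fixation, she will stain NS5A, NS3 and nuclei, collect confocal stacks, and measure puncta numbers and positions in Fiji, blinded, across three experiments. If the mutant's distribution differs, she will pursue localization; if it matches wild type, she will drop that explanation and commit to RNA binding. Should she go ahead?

Expressing NS3-5B from a plasmid has a real advantage here. A poorly replicating mutant makes less protein, which could itself alter the staining, whereas CMV-driven expression separates abundance from replication. NS5A is also cleaved from its natural polyprotein alongside the partners that remodel membranes. Gross instability or faulty processing should appear on the immunoblot, and paraformaldehyde should preserve the overall distribution.

The harder question is what NS5A is doing when it is fixed. In this system it is made continuously from a nuclear transcript, binds the endoplasmic reticulum and accumulates in remodeled membranes, but it never encounters a replication-competent genome. Those membranes can form puncta without copying any RNA. In a replicon, only a minority of NS5A is likely to occupy active replication sites, and it must arrive and remain there as RNA is synthesized. A linker substitution, perhaps by changing phosphorylation, could disturb that step while leaving the abundant remainder looking normal, although reports differ on whether a mutant that mislocalizes during replication also does so from a plasmid. NS3 staining would not resolve this, because both proteins also gather in inactive structures.

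The two outcomes therefore carry different weight. A difference at comparable expression would be a good reason to pursue localization. A match would show only that bulk distribution is similar without replication. It would also provide no positive evidence for RNA binding, since altered host-factor recruitment could produce the same defect.

She should go ahead, with one change: before dropping localization after a match, she should image wild-type and mutant replicons, staining NS5A and double-stranded RNA and comparing cells with similar NS5A signal. A tenfold defect will probably leave some positive cells to examine. I am fairly confident that the plasmid experiment can reveal gross redistribution, but on its own it risks excluding a localization defect that appears only during replication.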